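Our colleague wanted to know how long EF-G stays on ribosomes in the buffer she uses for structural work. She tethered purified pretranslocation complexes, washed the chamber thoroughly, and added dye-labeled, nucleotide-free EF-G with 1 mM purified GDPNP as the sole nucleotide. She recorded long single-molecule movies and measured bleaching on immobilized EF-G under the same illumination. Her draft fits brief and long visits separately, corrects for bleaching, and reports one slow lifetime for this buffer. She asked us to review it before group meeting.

Her approach is sound, and the one condition answers her question.

A GDPNP dwell time needs extra care when GTP is also present. Ribosome-bound EF-G appears able to lose the analog and take up another nucleotide without departing. Capturing GTP allows hydrolysis and release, whereas capturing GDPNP renews the stall. In such mixtures, the slow lifetime can change severalfold with the analog:GTP ratio, so several ratios must be measured.

Here, however, GDPNP is the sole nucleotide. The chamber was washed, and the protein brought no GTP with it. Rescue by GTP cannot occur, and there is no ratio to titrate. She should finish the ordinary analysis as follows.

1. Measure each visit from the appearance of fluorescence to its loss. Confirm that long events have continuous signal, since a gap could mean that a second molecule replaced the first.

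2. Keep events that outlast the movie as censored observations. Discarding them would preferentially remove long visits.

3. Fit the durations by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast), where f is the slow fraction. For censored events, use the probability of lasting at least the recorded time.

4. Correct the fitted slow lifetime using 1/τ = 1/τobserved − 1/τbleach. A bleaching lifetime about ten times the dwell keeps this adjustment near a tenth. If the observed lifetime approaches the bleaching lifetime, the correction becomes unreliable and she should use less light.

5. Obtain a confidence interval by resampling molecules and repeating the fit and correction, including the uncertainty in bleaching.

6. Report the lifetime together with the buffer, temperature, and GDPNP concentration.

The resulting number describes residence under the conditions she actually uses. Adding GTP mixtures would answer a different question, so we recommend that she present the analysis as planned.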